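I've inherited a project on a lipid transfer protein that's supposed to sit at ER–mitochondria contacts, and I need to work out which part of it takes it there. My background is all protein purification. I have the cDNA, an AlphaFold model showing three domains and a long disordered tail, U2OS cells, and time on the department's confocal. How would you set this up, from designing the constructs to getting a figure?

I'd make a small set of fluorescent truncations and ask which piece is necessary for targeting and which is sufficient. First check that the full-length protein reaches contacts, trying mNeonGreen or mEGFP at each end with a short flexible linker. Compare with endogenous staining if there's a good antibody.

Choose boundaries as you would for purification, using pLDDT and the PAE plot to cut in linkers. Make each domain alone, the tail alone, and the four matching deletions. Scan for transmembrane segments, amphipathic helices and an FFAT motif, which binds VAP on the ER and often lies in disordered regions. Expect that two separate elements may be needed, one per organelle.

Seed cells in #1.5 glass-bottom dishes and transfect at about 70% confluence, starting with 100 to 250 ng of construct per 35 mm dish. Include an ER marker such as mCherry-Sec61β, and run the tag alone as a control. After 16 to 24 hours, add 50 nM MitoTracker Deep Red for 20 minutes, wash, and image live at 37°C, since fixation can distort the ER. Fixing and permeabilizing can also wash out cytosolic protein, making a poorly targeted fragment look normal, or erase real targeting. This varies between proteins, so check each construct live before trusting fixed images. Blot for the tag to check that each fusion is intact.

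Use a 63x oil objective, a 1 Airy unit pinhole, roughly 70 nm pixels and sequential channels. Pick dim cells, because overexpression swamps binding sites and can create contacts, and image the thin periphery, where tubules are distinct. In Fiji, mask both organelles and measure enrichment at their overlap relative to the remaining ER, for about 20 cells per construct in three independent experiments. Before calling a domain required or dispensable, also take unsaturated live images of whole cells and compare the share of background-subtracted fluorescence in each mask with full length and the tag alone. Confocal only shows proximity, so use a split-GFP contact reporter or EM if you need stronger evidence.

Confirm your best candidate with point mutations in the full-length protein, ideally in knockout cells, as the endogenous copy can recruit fragments by dimerizing. For the figure, show construct diagrams beside representative images with insets, line scans and scale bars, then plot enrichment and share targeted with each experiment's mean marked.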